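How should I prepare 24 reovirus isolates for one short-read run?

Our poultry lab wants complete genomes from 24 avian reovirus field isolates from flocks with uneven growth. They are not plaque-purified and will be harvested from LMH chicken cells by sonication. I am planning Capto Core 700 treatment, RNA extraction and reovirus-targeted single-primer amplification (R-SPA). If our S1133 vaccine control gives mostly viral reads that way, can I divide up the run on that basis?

No. Add host rRNA depletion before reverse transcription, and divide the run according to your field isolates. With resin and R-SPA alone, they can give only a few percent viral reads, because surviving host nucleic acid crowds the library. It is probably too big for the resin to trap, although overloading is possible too. S1133 can yield far more and hide the problem. Whether other adapted strains do so is unclear.

Here is the procedure.

1. Clarify 350 µL of lysate. Give it two 45-minute treatments, each with 100 µL of 50% Capto Core 700 slurry, and extract the RNA.

2. Combine 12 µL of RNA with 1 µL of 10 µM DNA probes against chicken ribosomal and mitochondrial RNA and 2 µL of hybridization buffer.

3. Heat to 95 °C for 2 minutes, ramp down at 0.1 °C per second to 22 °C, and hold for 5 minutes.

4. Digest 5 µL of this with 2 µL of RNase H in a 10 µL reaction for 30 minutes at 37 °C.

5. Digest with 2.5 µL of DNase I in 40 µL for another 30 minutes at 37 °C.

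6. Clean up with 2.2X beads, then do reverse transcription and R-SPA.

Don't trim steps 5 and 6, since part of the improvement may come from them. Expect to spend about USD 2 per sample and two extra hours. In return, sonicated LMH lysates usually give more than half viral reads and more consistent complete genomes.

Without plaque purification, some isolates may still yield poorly or assemble in part. Pilot several, starting at 200× mean depth with the aim of 30× on every segment. Depth alone doesn't prove completeness, so remove host reads, assemble de novo and look for ten segments adding up to about 23.5 kb. Keep S1133 as a reagent check, and let that pilot decide whether all 24 fit on one run.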